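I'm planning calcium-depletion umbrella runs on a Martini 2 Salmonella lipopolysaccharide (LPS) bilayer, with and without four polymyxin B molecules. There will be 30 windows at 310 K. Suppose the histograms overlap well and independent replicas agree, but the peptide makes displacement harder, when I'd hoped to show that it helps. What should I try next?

Sampling noise is the usual suspect, but agreement between replicas would make it an unlikely one. Consider instead that your bias fixes an ion count while leaving the state of everything else unreported. Two systems with equal counts can be fluid in one case and solid in the other, and a stuck system can give very repeatable numbers.

With colistin, Martini 2 LPS can behave this way. Withdrawing calcium freezes the sugars, ions and water, and the peptide lowers the depletion required. Your peptide differs, so this is only a suspicion, but earlier freezing could steepen the polymyxin B profile and hide a real easing of displacement.

Test for it in the existing trajectories before running more. From each window's final microsecond, build time-averaged lateral maps of calcium, core sugars and headgroup water separately. Moving beads smear out, while frozen ones appear as dots. Then plot lipid A phosphate root mean square fluctuation against calcium density, alongside the value for an unbiased bilayer without peptide. The onset is where fluctuations fall and dots emerge. Interpret only the range in which both systems still move, and if the steepening follows the onset, say that you cannot tell it apart from freezing.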